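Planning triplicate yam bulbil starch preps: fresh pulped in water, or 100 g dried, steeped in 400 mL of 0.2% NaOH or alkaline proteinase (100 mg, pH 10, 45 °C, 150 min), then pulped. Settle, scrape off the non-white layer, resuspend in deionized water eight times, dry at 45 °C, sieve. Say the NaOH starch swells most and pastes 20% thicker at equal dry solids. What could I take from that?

Granules that swell more crowd each other and thicken the paste, so your two results agree. Could leftover protein be restraining the other starches? The enzyme starts at only 0.1% of the bulbil mass, and scraping plus eight washes should remove nearly all of it and most native protein. The likely remainder, roughly under 1% in each prep, is too little to plausibly explain a 20% gap. Dilute NaOH, meanwhile, can loosen amorphous regions and leach some amylose, letting granules take up more water.

With consistent triplicates, you can conclude that extraction route changes the starch's behaviour, and that the NaOH route gives the most swelling and strongest thickening under your pasting conditions.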